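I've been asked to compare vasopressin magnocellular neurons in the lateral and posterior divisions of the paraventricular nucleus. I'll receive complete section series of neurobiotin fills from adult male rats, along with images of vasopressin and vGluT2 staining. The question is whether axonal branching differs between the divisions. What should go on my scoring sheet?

Most people would find each cell's axon and count its forks. But these cells can have several axon-like origins, so I'd risk discarding much of the branching as dendritic.

I'll trace everything continuously before naming it. Pituitary-bound main axons get one column and their collaterals another. Independent fibers that run far at steady width, branch profusely as thin beaded threads, or contain vGluT2 go under "axon-like," since true axon status remains open. Other short, finely beaded ones go under "ambiguous." I'll compare divisions on origins and branch points per column, with ambiguous fibers included and then excluded.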